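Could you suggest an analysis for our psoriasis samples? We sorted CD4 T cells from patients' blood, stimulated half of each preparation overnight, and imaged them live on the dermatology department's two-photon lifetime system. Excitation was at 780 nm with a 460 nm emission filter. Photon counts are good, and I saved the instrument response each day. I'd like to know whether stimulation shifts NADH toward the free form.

You can use the conventional analysis on the images you have. With dermatology samples at 780 nm, I first ask whether keratinocytes are in the field. Their keratin gives a blue signal lasting about 1.5 ns that gets mistaken for bound NADH, increasingly so from that wavelength upward. Yours are sorted blood T cells, which have no keratin network, so an excitation series or knockdown is unnecessary.

Start by outlining each cell, using the same binning and intensity threshold throughout. Fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with that day's instrument response, and inspect the residuals. Take the short component, usually near 0.4 ns, as free NADH and the long one as bound. As always, NADPH contributes to this signal too.

For each cell, calculate a₁/a₂ and the mean lifetime, (a₁τ₁ + a₂τ₂)/(a₁ + a₂). Look at the distributions, then summarize by patient and make a paired comparison of resting and stimulated cells. A higher ratio, normally accompanied by a shorter mean lifetime, would support a shift toward the free form.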